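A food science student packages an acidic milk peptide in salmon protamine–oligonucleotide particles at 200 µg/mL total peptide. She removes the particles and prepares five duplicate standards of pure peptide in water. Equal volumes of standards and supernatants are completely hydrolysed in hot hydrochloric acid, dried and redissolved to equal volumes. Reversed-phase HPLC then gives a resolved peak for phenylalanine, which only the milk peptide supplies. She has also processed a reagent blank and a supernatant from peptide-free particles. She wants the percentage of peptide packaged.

Question 1. Does it matter that her standards were made without protamine?

Answer. It does not matter here. The difference becomes important when an intact acidic peptide is injected onto a reversed-phase system. Part of it can remain there until the next injection, especially if little protamine accompanies it, and more acetonitrile may not clear it. Standards then respond differently from supernatants containing leftover protamine. The remedy in that case is to add the same amount of protamine to both and check the following blanks.

Her solutions, however, were completely hydrolysed before injection. No intact peptide remains to be held back, and no intact protamine remains to influence it. Standards and samples both deliver free phenylalanine, so ordinary calibration is appropriate.

Question 2. How should she get from peak areas to the percentage packaged?

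Answer. She should take the usual steps.

1. She confirms that the reagent blank and peptide-free control show negligible signal at the phenylalanine position.
2. She plots each standard's area against its peptide concentration before hydrolysis.
3. She fits a line and inspects the residuals and the agreement between duplicates.
4. She reads each supernatant from the line, diluting and rerunning any above its range and correcting for that extra dilution.
5. She calculates the percentage as 100 × (1 − C / 200), where C is the supernatant's peptide concentration in µg/mL.

Standards and samples went through the same volume changes, so those cancel. The number of phenylalanine residues per peptide cancels as well.

Question 3. If a supernatant corresponded to 70 µg/mL peptide, what should she report?

Answer. She should report 100 × (1 − 70 / 200), or 65% packaged, noting that this was inferred from the peptide left in solution. Separate particle preparations would supply an estimate of variability. She has no reason to repeat the analysis with protamine added.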